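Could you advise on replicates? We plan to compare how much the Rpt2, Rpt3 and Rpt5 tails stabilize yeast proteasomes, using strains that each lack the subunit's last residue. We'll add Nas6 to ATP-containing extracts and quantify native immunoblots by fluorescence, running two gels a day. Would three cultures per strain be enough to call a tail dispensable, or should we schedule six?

Before counting cultures, notice that "dispensable" assumes your modification removes the function entirely. When it leaves a working remainder, every replicate inherits the same bias. People modelling T7 promoters in bacteria meet this when they assume that saturating repressor brings output to background. Expression continues, possibly because polymerase gets in before repressor rebinds newly copied DNA.

Your assumed background is a tail that retains two thirds of its HbYX docking motif. Its tyrosine may still engage the core, although that hasn't been tested. Six cultures could simply make you more confident in an underestimate.

Your Rpt3 and Rpt5 strains will respond to Nas6, but expect nothing detectable from Rpt2, whose contribution appears only when all three motif residues are deleted. Spend the extra time making full motif deletions, for all three subunits so that the alleles are comparable. Each is viable and gives enough 26S. Pilot them beside wild type at 0, 0.1 and 1 µM Nas6, with up to 10 µM for faint responses. Then set your replicate number from the size and scatter of the Rpt2 effect, since it will be the smallest.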